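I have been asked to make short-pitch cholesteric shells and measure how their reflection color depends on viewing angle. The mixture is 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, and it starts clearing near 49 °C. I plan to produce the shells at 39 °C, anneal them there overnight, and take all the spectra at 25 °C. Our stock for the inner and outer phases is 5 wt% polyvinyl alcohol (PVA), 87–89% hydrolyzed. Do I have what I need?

What decides the PVA grade is the thermal history. Shells of this mixture in our stock burst within seconds of cooling from isotropic back to cholesteric, so a trip through clearing would call for PVA that is at least 98% hydrolyzed. My hottest step, though, is 39 °C, ten degrees below clearing. These shells are cholesteric from production to the last spectrum, and the usual grade works for that. I will use the 87–89% stock in both phases, anneal overnight, and record the angle series at 25 °C.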